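Watch dye escape from lipid vesicles mixed with citrate-coated gold, and you might blame the particles alone. You'd be missing the saline around them. In low salt they cause almost no leakage, perhaps because salt changes the membrane or aggregates the gold.

Or watch a succinate transporter carry nothing, and you might discard the protein. Yet millimolar TCEP, added to keep it reduced, can shut it down, probably by mimicking a substrate that it heavily outnumbers. Each time, something taken for background helps decide the outcome.

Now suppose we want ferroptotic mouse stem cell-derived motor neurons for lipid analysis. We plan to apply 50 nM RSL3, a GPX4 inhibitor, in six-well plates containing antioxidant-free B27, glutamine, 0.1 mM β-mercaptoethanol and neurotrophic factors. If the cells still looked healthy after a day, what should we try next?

Ask what's plentiful and never changed, because a feeble effect multiplied by enough molecules becomes a strong one. Our counterpart to salt and TCEP is β-mercaptoethanol. Salt exaggerates a response, whereas this thiol, like TCEP, can conceal one. We might abandon perfectly sensitive cells.

Although RSL3 acts downstream of cysteine supply, β-mercaptoethanol can prevent its killing, even with antioxidant-free B27. The mechanism is unsettled and laboratories' experiences conflict, so test it. Split one differentiation, fully replacing the medium with or without the thiol, and check that vehicle controls survive. Run twofold dilutions from about 2 µM to below 1 nM for 24 hours. Confirm rescue with 1 µM ferrostatin-1, then pick your dose from the curve without β-mercaptoethanol.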